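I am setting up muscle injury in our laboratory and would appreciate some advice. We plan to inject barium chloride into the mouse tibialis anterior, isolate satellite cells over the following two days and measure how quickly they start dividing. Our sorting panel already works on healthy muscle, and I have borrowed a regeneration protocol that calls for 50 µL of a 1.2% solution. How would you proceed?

Inject 10 µL of the 1.2% solution instead of 50 µL. The larger volume kills substantially more satellite cells and holds back division, so you would recover fewer cells and conclude that activation is slower. Regeneration protocols tolerate this because the difference fades within several days.

Expect to lose about half even with 10 µL. As that volume is not a proven optimum, try it first at 18 and 48 hours, dividing injured by uninjured counts per muscle to estimate survival. Plan animal numbers from your lower yields.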